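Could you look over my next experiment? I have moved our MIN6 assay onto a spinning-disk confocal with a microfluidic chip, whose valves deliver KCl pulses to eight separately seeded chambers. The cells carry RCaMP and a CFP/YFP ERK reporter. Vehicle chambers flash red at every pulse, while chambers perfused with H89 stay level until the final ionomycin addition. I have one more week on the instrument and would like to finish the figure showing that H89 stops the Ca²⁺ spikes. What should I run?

Your only positive control under H89 is ionomycin, which floods cells with Ca²⁺. RCaMP, with roughly micromolar affinity, can report that flood yet miss small spikes.

Seed parallel chambers with cells co-expressing RCaMP and YC-Nano50, whose Kd is about 50 nM. Leave out the ERK reporter, since its colors overlap. Run one valve program with vehicle or continuous H89, confirming that both indicators track vehicle pulses. Count reversible, pulse-locked yellow/cyan rises larger than those from buffer-only switches. If they survive H89, your figure should say that spikes persist in parallel cells.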